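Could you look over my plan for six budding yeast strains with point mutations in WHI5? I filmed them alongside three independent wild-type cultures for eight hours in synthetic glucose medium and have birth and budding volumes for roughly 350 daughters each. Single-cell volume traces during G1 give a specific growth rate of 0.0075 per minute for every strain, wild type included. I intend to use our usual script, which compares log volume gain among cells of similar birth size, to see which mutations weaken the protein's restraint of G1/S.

A hasty ranking by volume gain can label a slow grower as having a weakened inhibitor. That happens when strains differ in growth rate, since daughters born equally large wait about equally long and the slower ones add less. Your strains all grow at 0.0075 per minute in G1, so the problem does not arise. Log gain is growth rate multiplied by duration, and here any difference in gain reflects a difference in timing. Use your script as planned.

1. Keep daughters born at least 100 minutes before the last frame, so that late budders are not preferentially dropped. You need at least 100 per strain after this filter.

2. Calculate ln(V_budding/V_birth) for each cell.

3. For each mutant, find where the central 80% of its birth volumes overlaps the central 80% for wild type. Cut that interval into ten equally wide bins. This matters because smaller newborns normally grow proportionally more before budding.

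4. Within each bin, subtract the wild-type median gain from the mutant median. The mean of the ten differences is that allele's score.

5. Perform a rank-sum test in every bin and combine the results by Fisher's method, comparing −2Σln(P) with a chi-squared distribution on 20 degrees of freedom. Begin with a threshold of 0.001.

6. Put your three wild-type cultures through the same comparison against one another. Their scores indicate how large a difference can appear without a mutation, so require more than that.

7. Confirm promising alleles in a fresh movie with 300 eligible daughters.

A reproducibly negative score suggests weaker restraint by Whi5, and a positive one suggests stronger restraint. Because your endpoint is a visible bud, check interesting alleles with a marker of commitment before ruling out an effect on bud emergence itself.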